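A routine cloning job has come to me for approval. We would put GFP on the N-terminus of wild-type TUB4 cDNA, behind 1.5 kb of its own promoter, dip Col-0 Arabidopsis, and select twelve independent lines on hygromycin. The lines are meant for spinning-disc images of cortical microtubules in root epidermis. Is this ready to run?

Overexpressed tubulin fusions can stunt seedlings, but using the native promoter answers that concern. What the plan takes on trust is that a protein made in the right place will also be assembled there. A tagged part has to get into the structure alongside the cell's untagged supply, and its success can vary from tissue to tissue. When the obstacle lies in the protein, every transformant inherits it.

For wild-type GFP-TUB4, the difficult tissue is known to be the root. I would get twelve lines with filaments in their aerial parts and cytosolic fluorescence in the cells we want. I could easily blame the insertion sites and lose months screening more.

So it needs one edit first: Thr166 to alanine, numbered from the tubulin's start and not from GFP's. That strongly improves incorporation in roots, probably by removing a phosphorylation site, and such lines are reported to grow normally. The rest of the cloning can stand. I'll judge all twelve lines in root epidermis, confirm that the filaments coincide with an independent microtubule label, and compare root length, skewing and twisting with untransformed Col-0.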